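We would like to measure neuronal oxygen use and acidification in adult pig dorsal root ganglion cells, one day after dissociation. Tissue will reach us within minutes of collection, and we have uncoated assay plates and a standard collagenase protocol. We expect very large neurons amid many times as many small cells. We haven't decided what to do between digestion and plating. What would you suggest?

Deterioration in transit is the common worry with pig tissue, but a few minutes is little cause for concern.

The choice turns on how to treat a mixture whose rarest cells are also its biggest. Counting makes such cells look unimportant even when they do most of the metabolic work. You might therefore overestimate interference from the small cells, and sacrifice fragile neurons to get rid of it.

Adult rat ganglion cultures with about 10% neurons can give mostly neuronal readings for both rates after one night, probably thanks to neuronal size. Purification may be avoidable in pigs too, though that needs verifying.

Start by removing myelin through 15% bovine serum albumin, and plate the mixed cells directly. Shortly afterwards, wash sister wells repeatedly to lift off the neurons, using staining to find a timing that keeps the other cells attached. Assay both sets together next day and count the cells. Use the washed wells' background-corrected rate per non-neuronal cell to estimate what those cells supply in mixed wells, for each readout at rest and under stimulation. Add enrichment only if that amount could explain the effects you intend to study.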